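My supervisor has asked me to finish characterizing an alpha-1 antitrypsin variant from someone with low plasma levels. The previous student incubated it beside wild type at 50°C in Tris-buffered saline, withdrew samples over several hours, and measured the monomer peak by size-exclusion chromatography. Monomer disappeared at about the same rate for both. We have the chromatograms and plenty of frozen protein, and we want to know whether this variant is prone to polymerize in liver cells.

I am tempted to write that it behaves normally, but all these runs used dilute saline. The endoplasmic reticulum is packed with macromolecules, which push proteins towards association. A weakness that emerges only under those conditions would be missed however often I repeated the existing experiment.

So I need both proteins in both a dilute and a crowded medium. Running only the variant in Ficoll would tell me little, because wild type may polymerize faster there too. I will mix one part of each 1 mg/ml stock with three parts of buffer or 40% Ficoll 70, giving either no Ficoll or 30%, and heat triplicates together. Cooled samples will be diluted to an equal, low Ficoll level. Ficoll may overlap the protein on the column, so I need blanks and a recovery check.

I will normalize monomer to matched cold controls and calculate the ratio of variant to wild-type half-life in each medium, with confidence intervals. A ratio near one in buffer but clearly lower in Ficoll would mean that the original runs missed a defect.

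I do not know how common that outcome is, as the evidence is scant. I would try several Ficoll concentrations, dextran and sucrose before calling it crowding. Even then, I will have tested already folded protein, so folding in the liver remains a separate question.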